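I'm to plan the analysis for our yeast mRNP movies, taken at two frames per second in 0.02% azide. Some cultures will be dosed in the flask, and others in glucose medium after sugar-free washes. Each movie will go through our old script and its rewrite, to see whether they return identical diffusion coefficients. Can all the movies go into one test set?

These samples reach one treatment by two routes, and living things tend to bring their past into an assay. Cultured adult rat insulin-producing cells, for unknown reasons, can stop dividing in response to glucocorticoids after a week without serum. Here, direct azide cuts mRNP diffusion by about 60%, against about 30% after washing, probably because it acidifies the cytosol more.

To mislead me, though, that gap must fall between the things I'm comparing. It would if I compared cultures, and delivery would then be an experimental variable. But both scripts read the very same movie. However much its particles have slowed, a faithful rewrite must return the same number.

I'll use one test set, give both scripts the same settings, fit the first ten lags, and compare outputs movie by movie.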